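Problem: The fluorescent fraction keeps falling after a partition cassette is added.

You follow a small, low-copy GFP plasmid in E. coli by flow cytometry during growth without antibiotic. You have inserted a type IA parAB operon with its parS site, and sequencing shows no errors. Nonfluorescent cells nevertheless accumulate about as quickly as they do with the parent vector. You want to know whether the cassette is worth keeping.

Most people first add terminators or spacer DNA. However, ParB loads at parS and spreads along DNA, where it may silence replication or marker genes and hide successful partitioning. Terminators do not stop it, and it can cross several kilobases of spacer. Fence it in with bound LacI.

1. Place one symmetric, high-affinity lac operator on each side of the complete cassette, including its promoter, accessory genes and parS. Leave the origin, replication genes, marker and gfp outside.
2. Put lacIq on the backbone. This is the decisive step, because host LacI is not enough to rely on. With operators alone, a working cassette can still resemble empty vector.
3. Omit IPTG and lactose, and express GFP constitutively.
4. Run empty and cassette vectors, each with and without lacIq, in triplicate. Record the fluorescent fraction at 0, 20 and 40 generations, verify it by replica plating, and measure copy number by qPCR.

Stabilization seen only with lacIq suggests that spreading was responsible. Direct evidence for this fix is narrow, so repeat these controls in each host.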